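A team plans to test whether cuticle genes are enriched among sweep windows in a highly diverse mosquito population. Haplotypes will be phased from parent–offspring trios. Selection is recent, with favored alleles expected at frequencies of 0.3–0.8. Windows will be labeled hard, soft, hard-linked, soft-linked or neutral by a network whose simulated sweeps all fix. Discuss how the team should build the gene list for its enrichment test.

Phasing error is the obvious worry, but the trios largely dispose of it. A good answer notices that the examples used for teaching differ in maturity from the things being counted. Because identifying features change with maturity, a whole category can vanish from a total. On protein blots, for instance, an antibody may show a receptor's precursor and miss the finished receptor, for reasons nobody knows.

Here it is the immature form that risks omission. Centered partial hard sweeps can receive mostly linked labels and few soft ones, probably through resemblance to the outskirts of fixed sweeps. Selected genes would enter the background list, weakening any real enrichment.

The team should train nine classes, adding partial hard, partial soft and a linked class apiece, with final frequencies drawn from 0.20 to 0.99. As the effect isn't found consistently across labs, they should compare both networks on held-out simulations. If most partial hard sweeps are regained with little harm to the original classes, they should build the list from all four directly selected classes.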